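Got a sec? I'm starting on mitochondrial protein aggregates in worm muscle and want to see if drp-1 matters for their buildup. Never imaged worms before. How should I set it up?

I'd compare wild type with drp-1(tm1108), available from the CGC, on adult days 1, 4 and 8. Cross in an integrated, matrix-targeted aggregation reporter and a red mitochondrial marker, both driven by the myo-3 muscle promoter.

1. Grow worms at 20°C and pick L4s, counting the next day as day 1. Transfer them daily while they lay, and start with plenty of spares.
2. Mount about ten in 5 µl of 5 to 10 mM levamisole on a 2 to 5% agarose pad. Lower the coverslip gently and finish within 15 minutes, since squashing and hypoxia fragment mitochondria. Avoid azide, which poisons them.
3. Take confocal stacks at 60x in 0.5 µm steps, with fixed settings, through muscle nearest the coverslip. Use the same body region each time, away from the autofluorescent gut granules.
4. Image 15 to 20 worms per group in three independent batches. Measure aggregate intensity per mitochondrial area blind in Fiji, averaging per worm.

Include a soluble matrix GFP control, because drp-1 mitochondria form swollen blebs that can pass for aggregates. Real aggregates should also recover poorly after photobleaching.

For a quicker look without crosses, feed drp-1 RNAi alongside empty vector and confirm that mitochondrial shape changes. Spend your first session practising mounting on spare young adults.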